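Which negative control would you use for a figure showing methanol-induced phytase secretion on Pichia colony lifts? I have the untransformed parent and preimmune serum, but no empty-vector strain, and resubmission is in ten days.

Use the untransformed parent. It is a widely accepted control, so I wouldn't make an empty-vector strain unless a reviewer explicitly requested one. I'd show:

1. Parent and producer on the same methanol membrane, to establish that the signal requires your construct.
2. Both strains on 2% glucose without methanol, to support the induction claim. Pregrow on glucose and keep this lift to overnight, because AOX1 can leak once the carbon runs out. Pilot it, away from methanol vapor. Simply omitting methanol from buffered complex agar is unreliable, since a strong secretor may leak enough to saturate the stain.

Patch equal amounts in triplicate, match incubation, development and imaging, and photograph the patches before rinsing to document growth. This takes about four days, leaving time for a repeat.

Preimmune serum only tests for preexisting reactivity, so put it in the supplement, used on a duplicate induced lift at the same dilution as your antiserum.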